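Anyone doing subtractive hybridization would naturally assume that longer annealing makes a better library. The method enriches sequences more abundant in one sample than another, and a longer first step does improve enrichment. But it also consumes the single strands needed in the second step, so there may be no library at all.

What I take from this reading is that maximizing one stage can defeat the purpose of the whole procedure. Now for my own job.

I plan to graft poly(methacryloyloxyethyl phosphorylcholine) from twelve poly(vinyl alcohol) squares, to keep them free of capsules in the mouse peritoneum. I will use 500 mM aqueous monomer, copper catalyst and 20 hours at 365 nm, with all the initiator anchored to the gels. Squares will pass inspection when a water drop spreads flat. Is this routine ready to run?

I too am taking one stage as far as it will go, judged by an intermediate measure that can keep improving after the final product has begun to suffer. Chain growth is my annealing, wetting is my enrichment, and a capsule-free implant is my library. My inspection would select the worst squares.

The resemblance stops short of mechanism. A stalled hybridization can be restarted with extra polyethylene glycol, but I know no equivalent rescue, so I must restrict growth from the start. Micrometre brushes on this gel wet completely yet can provoke far more fibrosis than bare surfaces, probably because they are rough. Ten-unit brushes stay smooth and can prevent encapsulation.

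I will add 50 mM sacrificial 2-hydroxyethyl 2-bromoisobutyrate and expect the contact angle to barely move. Squares will pass if they show surface phosphorus and are no rougher than bare gel by optical profilometry.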